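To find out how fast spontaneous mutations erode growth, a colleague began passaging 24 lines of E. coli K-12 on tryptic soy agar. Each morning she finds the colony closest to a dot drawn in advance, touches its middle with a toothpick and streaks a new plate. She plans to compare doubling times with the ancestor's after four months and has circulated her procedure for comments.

Her procedure is likely to exaggerate the decline. Although the colony is random, its starved middle is sampled every time, which favors slower-growing, more stress-tolerant lines. Switching to the edge would bias growth upward. She should instead remove the complete colony at a fixed age, vortex it free of clumps in 1 mL of sterile phosphate-buffered saline, and promptly streak that suspension. Mixing cannot undo earlier selection, so restarting is cleanest. Any lines she keeps should be reported as center-picked and checked against the ancestor for heat or ethanol survival.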